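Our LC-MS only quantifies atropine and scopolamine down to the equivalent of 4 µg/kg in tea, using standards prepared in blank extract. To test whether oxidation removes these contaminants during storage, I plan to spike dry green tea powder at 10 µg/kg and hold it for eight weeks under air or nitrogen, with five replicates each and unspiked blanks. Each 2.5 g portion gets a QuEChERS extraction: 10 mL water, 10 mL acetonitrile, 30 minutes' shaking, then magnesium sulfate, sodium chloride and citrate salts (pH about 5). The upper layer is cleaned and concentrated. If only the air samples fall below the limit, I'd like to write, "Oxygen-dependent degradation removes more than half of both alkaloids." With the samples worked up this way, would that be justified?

Your sentence rests on the idea that falling from 10 to below 4 µg/kg means a loss of over 60%. The nitrogen samples help attribute a difference to oxygen, provided moisture and temperature match, and the blanks will reveal any alkaloid already in the tea. But 10 is what you add to the powder, while 4 applies to what reaches the final extract. Standards prepared in blank extract correct for ion suppression, yet they never experience the losses during extraction and cleanup.

Could those losses be large? Atropine has a pKa near 10 and scopolamine near 7.6, so both are more than 99% protonated at pH 5. The wet acetonitrile layer can carry some charged alkaloid, but a substantial share may stay in the water you discard, and cleanup may take more. Recovery could be adequate, but nothing you describe establishes it.

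It might seem that the nitrogen samples cover this, since they undergo the same workup. Equal recovery would indeed cancel in a ratio of two measured concentrations, but it does not cancel when you only ask which group crosses a fixed limit. Suppose recovery were 45%. Undegraded nitrogen samples would read 4.5 µg/kg, and air samples that had lost just 20% would read 3.6. You would see exactly your hoped-for pattern, potentially in all five replicates, and the sentence would be false. An air result known only to be below 4 demonstrates a halving only if the nitrogen result is at least 8.

Even that comparison assumes that both powders behave alike in the assay. Eight weeks in air can also oxidize tea polyphenols, which could change recovery or suppression and mimic alkaloid loss.

So that pattern alone would not justify the sentence. Before starting storage, spike powder ahead of extraction and measure recovery of both alkaloids, moving to a brief alkaline partition if it is not comfortably above 80%. Then, at eight weeks, freshly spike blank powder stored under each gas and use those recoveries to correct each group's results and limit. Make the claim only if, for both alkaloids, the corrected upper bound in air is below half the corrected nitrogen concentration, allowing for replicate scatter.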